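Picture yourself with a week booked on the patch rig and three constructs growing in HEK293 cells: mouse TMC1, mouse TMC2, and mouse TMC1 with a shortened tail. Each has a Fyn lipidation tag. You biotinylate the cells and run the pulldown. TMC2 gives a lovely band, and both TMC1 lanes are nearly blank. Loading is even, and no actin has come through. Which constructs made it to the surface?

Possibly all three. Your reagent needs a lysine it can reach, and lipid-tagged mouse TMC1 labels poorly even when it is passing current. Models put six of its seven outside lysines against the membrane and the last in a salt bridge, though that explanation is untested. Your tidy controls cannot see this, and good labeling of TMC2, or even human TMC1, cannot vouch for it.

So always ask whether your own construct has exposed lysines, whether your changes spare them, and whether a known surface version labels far above an ER-retained one.

Here, go to the confocal. Put mCherry on the C-termini, add EGFP-CAAX, and include the parent with and without Fyn. Pick cells blind and keep settings and threshold rules fixed. Now, what fraction of each cell's above-threshold green intensity lies where red also passes threshold? That is your Manders coefficient. Expect about half for good delivery and next to nothing for retention.

Average over separate transfections and believe only big gaps. Then blot purified plasma membranes, normalizing to Na/K-ATPase and checking the retained control and an ER marker. If both methods agree, keep the construct.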